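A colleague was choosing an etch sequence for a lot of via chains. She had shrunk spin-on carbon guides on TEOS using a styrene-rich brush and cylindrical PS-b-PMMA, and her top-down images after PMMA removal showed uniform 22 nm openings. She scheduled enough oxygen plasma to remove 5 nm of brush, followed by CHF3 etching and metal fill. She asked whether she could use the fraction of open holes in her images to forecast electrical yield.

The forecast only works if those openings reach the oxide, and her images cannot show that. The same brush can make carbon PS-wetting yet leave TEOS PMMA-wetting. PMMA blocks then spread over the floor, their PS partners pile up above them, and the cylinder ends on a plug that acetic acid cannot remove. The residue can be roughly ten times her allowance, so perfect-looking holes could yield dead chains. She should do the following before committing the lot.

1. Make blanket carbon and TEOS coupons, each with and without her brush process.

2. Apply lamellar PS-b-PMMA at 1.25 times its period, anneal, and view the films optically. With PS at the top surface, islands mean PS wetting and holes mean PMMA wetting. Hot anneals bring that surface close to neutral, so she should read the patterns against bare oxide, which prefers PMMA.

3. Consider the two materials together. PS-wetting carbon with PMMA-wetting TEOS predicts a thick plug. Making the floor neutral or PS-wetting is worth trying, although only simulation supports that remedy. The prediction is untested for walls that prefer PMMA.

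4. Section her patterned wafer after PMMA removal and measure the polymer beneath the openings by TEM. A different guide geometry, fill level or graft needs a fresh measurement.

5. Time a directional oxygen etch as that thickness divided by the rate inside the holes, plus overetch. She must confirm that enough mask will remain for the CHF3 step.

6. Etch the oxide on a test piece, strip the mask, and measure the open fraction and diameter there.

Those oxide measurements are the proper input to her forecast, alongside any losses from metal fill. Finding a plug would be no reason to scrap the lot, because a properly cleared one can still allow transfer at close to the original diameter.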